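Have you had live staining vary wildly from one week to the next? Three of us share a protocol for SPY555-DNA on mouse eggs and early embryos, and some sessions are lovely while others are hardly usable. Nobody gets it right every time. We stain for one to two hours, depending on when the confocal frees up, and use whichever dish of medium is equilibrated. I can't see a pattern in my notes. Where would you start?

I would start with the dish of medium, then the staining time. Variable live staining is common, and since it affects all three of you, the things your protocol leaves open are better suspects than anyone's technique.

These are the causes I would consider, in order:

- The dishes may differ in medium, protein content or age. BSA and serum can bind probe, and oil may draw some from small drops. Choose one medium, stain in a fixed volume such as 500 µL without oil in a humidified incubator, and add freshly diluted probe just before use, ideally premixed.
- Uptake may still be rising between one and two hours. Fix the time at, say, 90 minutes, counting back from a firm booking. Keep the washing and the delay before imaging consistent too.
- The samples may differ. Stage affects chromatin compaction and probe efflux. Zygotes can also label much more strongly once the zona is removed, so check whether your good sessions included acid Tyrode's. Compare like with like, and titrate and set exposure separately for each preparation.
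- The stock may be deteriorating through moisture and repeated thawing. Keep small aliquots in anhydrous DMSO at −20 °C, and warm them before opening.

For the quickest test, split one batch of same-stage eggs between your two most different dishes, with old and fresh probe in each. Use five to ten per group at 1:1,000 or your usual dilution, and image at one and two hours with identical settings. That tests medium, stock and time in an afternoon. Include a fluorescent bead slide, and repeat it each session to catch changes in the microscope.

It is also worth reopening your best and worst raw files with the same display range and comparing their metadata, because dim, hazy and saturated images need different fixes. From now on, log the medium, stage, zona status, aliquot and actual staining time on one shared sheet.

If zygotes stay dim and can do without the zona, remove it with a brief dip in acid Tyrode's and wash well before staining. The gain is uncertain, especially at other stages, so compare with intact siblings. If staining stays weak, try 10 µM verapamil to block efflux, checking that development is unaffected. For long movies that must work, H2B-mCherry mRNA is more dependable, if you can inject.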